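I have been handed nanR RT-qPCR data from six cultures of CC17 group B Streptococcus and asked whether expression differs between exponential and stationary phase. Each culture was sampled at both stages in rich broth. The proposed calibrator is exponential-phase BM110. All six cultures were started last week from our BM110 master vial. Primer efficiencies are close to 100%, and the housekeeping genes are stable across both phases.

Calibrating to BM110 is routine, but it misleads when that strain stands in for its lineage. About 91% of CC17 isolates carry SagCOH1II, a restriction-modification system that blocks transformation and raises nanR through methylation. BM110 lacks it, making it easy to manipulate and unusually low in nanR.

My cultures are all BM110, however, so samples and calibrator share the same systems. I will subtract housekeeping Cq from nanR Cq, take each culture's stationary-minus-exponential difference, and test those six differences against zero. Then I will report 2^(−ΔΔCq) as BM110's fold change.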